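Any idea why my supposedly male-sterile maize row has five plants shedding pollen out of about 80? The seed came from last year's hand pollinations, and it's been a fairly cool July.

My best bet is stray restorer pollen or a few mixed kernels last year, especially if the five look off-type or trace to one ear. Cool weather can also cause partial shedding, usually sparse and late. With S cytoplasm, spontaneous reversion or a new restorer is possible too.

Stain fresh pollen with iodine. In CMS-S, about half filled grains suggests a heterozygous restorer, nearly all filled suggests normal cytoplasm or reversion, and a few suggests leakiness. In T or C, restored plants also give nearly all filled grains. Cytoplasm PCR and a few parental markers will identify contaminants.

Tag and sample the five, then detassel them and use only bagged ears from fully sterile plants. If you're hunting new restorers, first cross their pollen onto a sterile tester.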